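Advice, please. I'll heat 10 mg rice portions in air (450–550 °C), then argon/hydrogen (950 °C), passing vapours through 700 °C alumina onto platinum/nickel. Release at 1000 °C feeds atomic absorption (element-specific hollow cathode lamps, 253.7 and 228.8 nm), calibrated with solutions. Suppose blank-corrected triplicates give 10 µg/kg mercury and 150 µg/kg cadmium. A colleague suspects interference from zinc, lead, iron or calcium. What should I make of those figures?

It helps to follow the atoms through your sequence. A portion contains about 0.1 ng of mercury and 1.5 ng of cadmium. As the rice burns, mercury leaves, crosses the hot alumina as elemental vapour and is held on the trap while the combustion gases pass. Cadmium largely waits in the ash until hydrogen at 950 °C reduces and vaporizes it. Both are finally released from the same surface as the metals in your standards, well separated from the grain.

Could the other elements disturb that journey? Calcium and iron are essentially involatile under these conditions and remain in roughly 0.1 mg of ash, too thin a residue to be likely to hold back much cadmium. Lead may partly travel, but there will usually be only around a nanogram. Zinc is the strongest candidate, since it is volatile after reduction and you might have roughly 100 to 300 ng. Even if all of it arrived, that is only a few nanomoles reaching a bulk metal trap with which it can alloy, and which is heated to 1000 °C every cycle. Substantial blocking would require a very small trap capacity or persistent buildup, which would show as falling standard responses.

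Could they absorb the light instead? Your lamps emit very narrow lines at 253.7 and 228.8 nm. Zinc absorbs principally at 213.9 nm and lead at 217.0 and 283.3 nm, far outside those lines, while iron and calcium scarcely reach the cell. Such small quantities are also unlikely to cause appreciable scattering.

I would take the figures as about 10 µg/kg mercury and 150 µg/kg cadmium, assuming both lie within your calibrated working range. Interference from those four elements is unlikely at ordinary rice concentrations. A certified rice material is sensible routine confirmation, especially for a decision near a regulatory limit, but no interference correction is warranted.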